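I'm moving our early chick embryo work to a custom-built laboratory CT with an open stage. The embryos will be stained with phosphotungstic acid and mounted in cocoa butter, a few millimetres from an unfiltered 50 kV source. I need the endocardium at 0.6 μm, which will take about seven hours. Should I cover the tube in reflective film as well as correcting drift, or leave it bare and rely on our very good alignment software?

Your moist, fragile specimen will spend seven hours right beside the source. Use the film. Bare tubes can yield blurrier edges, more collapsed membranes and a dimmer endocardium in these embryos, and even excellent whole-image alignment cannot reverse a change of shape. The film probably works by turning away radiant heat, though its filtering of the beam may contribute.

Wind three layers of aluminised Mylar, roughly 120 μm in all, around the tube, and check that it clears the source through a full turn. Choose your exposure with the film fitted, and leave drift correction on.

To confirm the gain on your rig, run one spare covered then bare, and another bare then covered, without altering any settings. Go by edge definition and endocardial signal, because a membrane that collapses in one run may stay collapsed. Two poorer second runs suggest cumulative damage, which could mask a benefit.

Shrinkage and flattened lumens will remain, so record heart shape by confocal before preparation. Make the film your default, and drop it if bare tubes do equally well in both orders.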